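If you worked on adult neural stem cells, you'd assume that the right promoter and enough patience would get them labelled. So you electroporate a plasmid from the mouse's brain ventricle, wait weeks, and grow the stem cells into spheres. Practically none glow. The route probably delivers to a different set of cells, those lining the cavity.

Now visit the immunologists. They clear out almost all of a mouse's neutrophils, and an oxidation-sensitive implant dissolves nearly on schedule. Are neutrophils irrelevant? Well, disable oxidant production in them and their relatives, and the implant persists. The stragglers may have been doing the job.

In each case you believe you've acted on a whole population, while the cells you missed are free to behave as ever.

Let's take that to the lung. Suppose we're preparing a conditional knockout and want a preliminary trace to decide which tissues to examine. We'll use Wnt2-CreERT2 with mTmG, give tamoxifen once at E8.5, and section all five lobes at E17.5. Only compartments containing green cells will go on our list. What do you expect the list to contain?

Notice that we're equating the cells we marked with the cells we aimed at. Progenitors with an unswitched reporter are our stragglers, and the tissue they build is our dish of dark spheres. The list is likely to be too short. Expect proximal vessels on it, while capillary endothelium, a real descendant, may be left off and never examined.

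Those stories share a pattern with ours, but they can't supply the mechanism, which is unknown. You simply have to learn that reporters at the very same Rosa26 locus can recombine at rates over tenfold apart. With Wnt2-CreERT2, dull R26R-EYFP marks far more cells than brilliant mTmG. So cross your driver to EYFP/mTmG mice, giving siblings different reporters and the same tamoxifen exposure. Stain with anti-GFP, compare cell types across several litters, and strike nothing off on mTmG's evidence alone.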